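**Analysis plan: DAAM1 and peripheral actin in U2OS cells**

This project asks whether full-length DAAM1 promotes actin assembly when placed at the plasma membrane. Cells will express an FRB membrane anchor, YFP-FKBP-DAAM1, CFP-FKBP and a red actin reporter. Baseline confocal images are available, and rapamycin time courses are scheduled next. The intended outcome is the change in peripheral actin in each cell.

Membrane signal in these movies arises when a diffusing fusion meets its anchor and rapamycin traps it. Free FKBP does so within minutes, whereas DAAM1 appears to be retained by actin. An unchanged actin trace after rapamycin alone therefore cannot establish inactivity.

**Acquisition.** If a pilot relocates only CFP-FKBP, cells will receive 1 µM rapamycin plus 500 nM latrunculin A to free DAAM1. We will image every minute for approximately 15–20 minutes, until micron-sized actin nodes and membrane YFP are both visible. Three warm washes containing 1 µM rapamycin will follow within three minutes. Recording will restart immediately and continue for 40 minutes in that medium.

**Measurement.** For DAAM1 and actin, we will divide mean intensity in the outer 1 µm by mean cytoplasmic intensity. Each region will also be plotted separately, since central loss alone raises the ratio. Controls will undergo the pulse and washes without rapamycin.

**Interpretation.** Edge gain beyond controls will support enhanced assembly during recovery, without proving direct polymerization. Because the protocol is sparsely validated, we will first check its timing in our cells.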